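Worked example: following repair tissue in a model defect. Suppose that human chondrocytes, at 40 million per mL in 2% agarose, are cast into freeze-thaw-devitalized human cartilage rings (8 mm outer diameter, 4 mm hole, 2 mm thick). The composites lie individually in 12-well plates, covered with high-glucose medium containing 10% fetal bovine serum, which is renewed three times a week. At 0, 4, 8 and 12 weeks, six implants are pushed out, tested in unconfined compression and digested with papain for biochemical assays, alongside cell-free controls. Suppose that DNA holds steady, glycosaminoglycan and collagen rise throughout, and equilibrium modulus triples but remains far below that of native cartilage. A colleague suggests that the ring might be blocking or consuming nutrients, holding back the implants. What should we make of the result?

Chondrocytes in agarose are fed by diffusion, and they stiffen the gel by depositing proteoglycan and collagen around themselves. Here each implant holds about a million cells in 25 µL. The ring covers its edge, but medium reaches it directly from above, and no cell is more than 2 mm from that face. Glucose diffuses that far in roughly a few hours, which is short beside the feeding interval.

Could the ring be starving the implant? Its cells are dead, so it consumes essentially nothing, and cartilage remains permeable to small nutrients. It does reduce exchange at the edge compared with a free gel, but that confinement is the same at every time point and is part of the defect being modelled. Removing it would hardly close a large gap to native stiffness.

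We should take the result at face value. A stable cell population is steadily building matrix and has tripled the implant's stiffness. The tissue is still immature at twelve weeks, as expected when a soft gel has yet to acquire the dense, cross-linked collagen network of native cartilage.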